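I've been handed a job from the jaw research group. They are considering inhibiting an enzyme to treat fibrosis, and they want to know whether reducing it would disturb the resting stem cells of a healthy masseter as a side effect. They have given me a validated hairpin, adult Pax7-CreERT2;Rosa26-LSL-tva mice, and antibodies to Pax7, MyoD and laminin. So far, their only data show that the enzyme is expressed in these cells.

These mice let me target RCAS to satellite cells. My instinct is that too few cells divide for it to work, but repeated intravenous doses can label a usable number. Damaging the masseter to help would manufacture the side effect I'm looking for.

So I'll give tamoxifen, pause three days, and then put concentrated mCherry virus into the tail vein for three days running, with either the hairpin or a scramble. I want unlabeled fibers in a 72-hour subset. The other jaws get fixed promptly three weeks after dosing ends.

My benchmark for labeled control cells is Pax7 in over 95% and MyoD in under 5%. I'll flag the enzyme if knockdown increases both MyoD positivity and labeled fibers divided by labeled single cells.

I can't assume this transfers to the masseter, especially with slim evidence and mixed outcomes in other hands. I'll first count labeled cells among all Pax7+ cells, using TVA-negative mice for background and EdU during dosing to detect a bias toward dividers. Any reassurance I offer covers only the cells I reached.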